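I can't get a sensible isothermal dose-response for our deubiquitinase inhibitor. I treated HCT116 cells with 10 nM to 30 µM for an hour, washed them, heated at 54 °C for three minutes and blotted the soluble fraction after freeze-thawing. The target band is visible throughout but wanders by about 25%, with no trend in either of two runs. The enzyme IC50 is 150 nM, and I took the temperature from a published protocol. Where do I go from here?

Run a melting curve first, because 54 °C may be wrong for your target in your hands. The 25% wander is probably just handling and blotting noise.

1. Find the right temperature. Compare DMSO with 30 µM inhibitor from 40 to 67 °C in three-degree steps. A persistent band could mean the protein hasn't melted, or that you're seeing residual background. Repeat the dose-response where the gap is widest, usually with 10 to 30% left in DMSO.

2. Drop the wash. A reversible inhibitor can dissociate within minutes, so keep it present through heating, including for that melting curve.

3. Clean up the separation. Spin at 20,000 g for 20 minutes at 4 °C, stay well clear of the pellet, and load equal volumes alongside an unheated sample. SOD1 makes a good heat-stable loading control. If the band never fades, check the antibody by knockdown.

4. Try lysate if the protein melts but doesn't shift. Stabilization only in lysate points to poor permeability, efflux or serum binding, so retry cells without serum.

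If neither format shifts, switch to competition with a ubiquitin probe such as HA-Ub-VME, provided yours is a cysteine deubiquitinase. Keep labeling brief so the covalent probe doesn't outcompete your inhibitor.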